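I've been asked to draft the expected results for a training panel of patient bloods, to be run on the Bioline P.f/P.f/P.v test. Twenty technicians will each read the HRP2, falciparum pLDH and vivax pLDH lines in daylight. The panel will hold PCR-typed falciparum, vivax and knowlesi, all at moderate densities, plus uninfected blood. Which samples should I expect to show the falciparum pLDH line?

Writing "falciparum only" would extend a claim of exclusivity to a relative outside the standard panels. Related lineages share molecules, so widening the field tends to add positives. I'm reminded of hatchling flatworms, where the germ cell marker nanos also appears in cells that are probably not germ cells, inflating the count unless a second marker is required.

Knowlesi is my newcomer. If it reacts, my key would teach trainees to call it falciparum. I can't deduce that it will. But malariae and ovale appear usually to give this line alone, with mixed findings between labs, so the line's name is no guarantee.

I'll expect the line with falciparum, not with vivax or uninfected blood, and leave knowlesi open until I've run it on our lot, alongside confirmed malariae and ovale. Whatever happens, the key will score this line alone as "malaria positive, species unresolved; refer for PCR, including knowlesi". "Provisional falciparum" will be marked wrong.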